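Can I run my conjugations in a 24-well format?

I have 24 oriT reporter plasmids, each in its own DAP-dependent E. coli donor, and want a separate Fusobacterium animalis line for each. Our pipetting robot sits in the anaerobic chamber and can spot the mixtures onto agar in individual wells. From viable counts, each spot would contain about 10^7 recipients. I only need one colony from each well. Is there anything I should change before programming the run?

People usually shrink the mating to suit the plate and perhaps add a heat step, but that leaves too few cells and relies on a doubtful stress. At 10^-8 to 10^-7 transconjugants per untreated recipient, your wells average only 0.1 to 1 event. Fifteen minutes at 42°C probably won't change that.

Instead, treat the recipient in bulk with 12% (vol/vol) ethanol for 15 minutes. Wash it before loading the robot, so that the exposure ends on time and the donors encounter no ethanol. You can hope for about a fourfold improvement.

Then resize. For a 95% chance that all k wells succeed, each must average about ln(20k) events, or 6.2 here. Budget roughly 60 to 600 million recipients per construct before crediting any improvement, concentrating cells or adding spots as necessary.

The ethanol effect may not extend beyond the one strain it is known in. Devote a first plate to ethanol, heat and untreated cells from several cultures. Check survival, soften the treatment if needed, and choose by colonies per well, since killing recipients can inflate frequencies.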